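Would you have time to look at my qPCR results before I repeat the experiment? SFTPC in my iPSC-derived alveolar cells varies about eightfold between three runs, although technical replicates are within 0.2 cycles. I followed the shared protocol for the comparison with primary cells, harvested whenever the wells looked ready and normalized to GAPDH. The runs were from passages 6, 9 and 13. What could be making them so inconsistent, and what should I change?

Harvest timing is my first suspect. SFTPC changes considerably with days since splitting, density and feeding, so wells that look equally ready can differ. Your tight replicates suggest pipetting is fine. Seed a fixed density, such as 400 cells per µL of Matrigel, and harvest on a fixed day, say day 7, 24 hours after feeding. Primary organoids are slower, so start them about two weeks earlier. Keep CHIR handling identical too, because it strongly affects SFTPC.

Next, check whether the shared protocol includes fibroblasts. They contribute GAPDH without SFTPC, so sort EPCAM-positive cells from co-cultures before extraction. Feeders such as MRC5 can also lower SFTPC and raise KRT17 in the iPSC-derived cells within a week, which sorting won't fix. Use feeder-free wells of those cells for the comparison, with a few co-culture wells to see whether your line responds this way.

Passage drift is third, and more likely if SFTPC falls steadily from passage 6 to 13. Check NKX2-1 or your reporter by flow, and re-sort or thaw an earlier vial if it has dropped.

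Before repeating, run all three existing RNAs through one reverse transcription and one plate, measuring SFTPC, NKX2-1, NAPSA, KRT17, EPCAM, COL1A2 and two more references, such as TBP and RPLP0. If the gap disappears, blame normalization or assay batch. SFTPC changing alone suggests timing, all three lung markers falling suggests lost identity, and a shifting COL1A2 to EPCAM ratio suggests feeder dilution. KRT17 rising as SFTPC falls suggests a transitional state from feeders or prolonged culture.

Then run three independent cultures within a narrow passage range, with the same primary RNA calibrator on every plate.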